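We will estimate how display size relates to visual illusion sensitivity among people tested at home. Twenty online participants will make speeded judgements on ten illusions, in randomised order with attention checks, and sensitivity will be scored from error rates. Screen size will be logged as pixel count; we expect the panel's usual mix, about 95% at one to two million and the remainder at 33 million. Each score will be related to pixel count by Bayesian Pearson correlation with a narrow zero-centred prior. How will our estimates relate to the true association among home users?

The quantity of interest starts as the size of an image in front of a participant. Logging pixels leaves behind physical dimensions and viewing distance: a small laptop and a large television can both have two million. Across most of this panel, pixel count is therefore a weak proxy for size, which would probably dilute a real size effect.

Recruitment loses more. Twenty people yield, on average, one 33-million-pixel display. There is about a 36% chance of none, 38% of exactly one and 26% of two or more. Yet the gap between the two groups supplies over 99% of the population's pixel variance. With no such display, the sample describes only the narrow range of one to two million. With one, the correlation is approximately that person's standardised sensitivity divided by 4.4. Someone 1.5 standard deviations above the sample mean produces a correlation near 0.35, whether the cause is the screen or their own eyesight or haste. Attention checks cannot separate those explanations.

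The prior then pulls this unstable value towards zero. Sampling uncertainty at this size is roughly 0.24, so an illustrative prior standard deviation of 0.15 retains only about 30% of the observed correlation, turning 0.35 into roughly 0.1. Shrinkage makes the result look steadier without supplying the missing participants.

The estimates will most likely sit near zero, understate any substantial true association, and take their signs largely from whichever high-resolution user happens to enrol. The ten illusions share that person, so agreement among them is not independent confirmation, and small estimates would not demonstrate absence. A useful design would measure physical size by bank-card calibration, estimate viewing distance, and recruit a much larger sample across the size range, weighted back to the panel. Taking logarithms or ranks reduces leverage but cannot fill the gap.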